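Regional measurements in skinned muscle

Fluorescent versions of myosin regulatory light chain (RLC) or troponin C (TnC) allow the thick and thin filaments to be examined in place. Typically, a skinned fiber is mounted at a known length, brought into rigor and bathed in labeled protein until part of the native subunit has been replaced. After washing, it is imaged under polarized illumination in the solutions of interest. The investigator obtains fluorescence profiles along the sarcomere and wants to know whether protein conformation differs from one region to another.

The telling detail is that replacement was partial and took place in rigor. Under these conditions, label tends to accumulate where thick and thin filaments do not overlap. At about 2.6 µm, RLC is brighter in the proximal P-zone than in the C- and D-zones, while TnC is brighter in the I-band than in the A-band. Assuming even uptake, or faster exchange on strained heads, therefore underestimates central RLC. Easier access outside the crowded lattice is the likely, though unproven, cause.

First, map overlap as it was during exchange. Its distance from the M-line is half the sarcomere length minus the thin-filament length, or roughly 0.2 µm in rabbit psoas at 2.6 µm.

Second, measure the point spread function (PSF). A width near 470 nm merges the two P-zones, so the bare zone may leave no dark stripe.

Third, fit total intensity with a PSF-convolved model that gives each zone its own density, ρ. Include nonspecific binding, starting at 10%. Evidence from different laboratories is mixed, so check that this improves on uniform labeling, which also yields dim tips once blurred.

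Fourth, use the four pairings of parallel and perpendicular excitation and emission to determine P2 = (3⟨cos²θ⟩ − 1)/2, with θ the probe's angle to the filament axis. This intensity-normalized measure carries the structural information.

Fifth, estimate zonal P2 by fitting observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], in which ⊗ denotes convolution.

Finally, validate the result. Uniform and fitted densities should give similar P2 values, relaxed TnC should have flat P2, and the sarcomere average should match whole-fiber measurements. Exchange at a longer length should widen the bright RLC region if accessibility is responsible, but this remains a prediction.

Do not assume the same labeling pattern after relaxed exchange, after near-complete replacement or with genetically encoded labels.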